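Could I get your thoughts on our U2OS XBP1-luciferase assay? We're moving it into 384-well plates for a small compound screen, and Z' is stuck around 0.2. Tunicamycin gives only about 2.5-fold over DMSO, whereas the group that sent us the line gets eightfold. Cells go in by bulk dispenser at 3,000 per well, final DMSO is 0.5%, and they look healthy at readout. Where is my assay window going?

My first suspicion is a raised baseline, because cells can look healthy while stressed enough to turn on the reporter. Compare raw counts from your 384-well setup with a plate run exactly to the originating lab's protocol, allowing for the format by judging fold induction too. Restored induction implicates your miniaturisation, while 2.5-fold in both points to the drug or the line.

For the baseline, test hand pipetting against the dispenser, 1,000, 2,000 and 3,000 cells, and 0.1% against 0.5% DMSO on one plate. Use subconfluent starter cultures, dispense slowly through well-rinsed tubing into 40 to 50 µL, and let cells recover for at least 24 hours before dosing. In some lines, spreading after plating itself triggers XBP1 splicing for several hours, and luciferase made then could linger. U2OS may or may not do this, so if you dose on the day of seeding, compare DMSO counts and fold induction with wells rested for 24 and 48 hours, at matched final density.

The next candidate is weak induction. Titrate fresh tunicamycin from 0.3 to 10 µg/mL and read at 6, 16 and 24 hours, since luciferase needs time to accumulate but high doses suppress translation. If 100 to 300 nM thapsigargin does much better, use that as your control. If both stay weak, thaw an early vial under selection and test for mycoplasma.

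Noise matters too: at 2.5-fold, a Z' of 0.2 implies CVs around 11%, and getting to 7% would bring you to about 0.5 with no extra window. Use opaque white plates, rest them for 30 minutes at room temperature after seeding, fill the outer wells with medium, and equilibrate plates before adding a glow substrate.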